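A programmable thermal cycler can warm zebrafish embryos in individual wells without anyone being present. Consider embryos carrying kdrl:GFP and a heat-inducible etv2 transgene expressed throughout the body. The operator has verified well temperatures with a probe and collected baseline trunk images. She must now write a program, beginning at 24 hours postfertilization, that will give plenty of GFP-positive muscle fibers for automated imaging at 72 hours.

Program one 30-minute step at 38.5°C, then return to rearing temperature. Automation makes repetition easy, but Etv2 normally acts briefly, and reinduction can abolish even its own target's reporter. Expect robust ectopic GFP after one pulse and essentially none after four spaced 12 hours apart. Because the evidence is qualitative, verify the program by comparing one, two and four pulses at matched starting and imaging ages, alongside heated siblings lacking inducible etv2. Cultured human cells can convert under several days of continuous ETV2, so for them also test that schedule, with and without withdrawal.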